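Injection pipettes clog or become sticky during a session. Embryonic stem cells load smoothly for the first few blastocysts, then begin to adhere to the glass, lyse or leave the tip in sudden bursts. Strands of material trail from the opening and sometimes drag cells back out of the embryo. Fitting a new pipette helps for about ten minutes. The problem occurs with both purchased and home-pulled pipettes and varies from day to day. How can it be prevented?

The strands are almost certainly DNA from lysed cells, which coats each new pipette, so prevention starts with a cleaner suspension.

Dissociate healthy cultures gently, remove feeders by preplating for 20 to 30 minutes, wash twice and strain. Keep the stock on ice and put small aliquots into fresh drops every 15 to 20 minutes. If strands persist, treat with DNase I (about 50 µg/mL for five minutes in medium containing magnesium and calcium), then wash.

Load only small, smooth cells, slowly, through a bore of about 15 µm. If healthy cells burst on entry, check for a narrow or chipped tip. Rinsing in 10% PVP between embryos reduces sticking. Whenever you replace a pipette, replace the drop too, or the old debris will foul it again.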